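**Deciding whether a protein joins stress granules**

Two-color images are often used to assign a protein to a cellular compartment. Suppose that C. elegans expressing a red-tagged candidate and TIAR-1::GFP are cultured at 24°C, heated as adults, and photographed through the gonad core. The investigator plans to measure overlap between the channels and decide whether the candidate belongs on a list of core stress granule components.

Recruitment can be judged only where granules have formed. Culture at 24°C, though common for germline transgenes, leaves very few animals able to produce large core granules, so a true component may look diffuse. Normal oocyte granules and heat-shock reporter activity offer no reassurance. Rear the animals at 20°C from hatching, apply 31°C for three hours, and verify that most cores contain large TIAR-1 granules before measuring overlap. This advice rests on a single heating regimen; for any other, try both culture temperatures first.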